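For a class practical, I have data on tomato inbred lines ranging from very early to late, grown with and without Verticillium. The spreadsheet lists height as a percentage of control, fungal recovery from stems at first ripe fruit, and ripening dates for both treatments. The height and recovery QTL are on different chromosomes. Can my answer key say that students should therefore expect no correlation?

Not yet, because ripening time could tie the two together regardless of chromosome. Have students calculate r(relative height, days) × r(recovery, days), taking days to ripening from uninfected plants. That product is the correlation expected through development alone, and they should compare it with the observed one.

Matching signs predict that lines keeping more height harbour more fungus, while opposite signs predict the reverse. Arabidopsis can show about +0.3 because slow families are more stunted but less colonised. Tomato may behave differently, so let your own two coefficients determine the answer.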